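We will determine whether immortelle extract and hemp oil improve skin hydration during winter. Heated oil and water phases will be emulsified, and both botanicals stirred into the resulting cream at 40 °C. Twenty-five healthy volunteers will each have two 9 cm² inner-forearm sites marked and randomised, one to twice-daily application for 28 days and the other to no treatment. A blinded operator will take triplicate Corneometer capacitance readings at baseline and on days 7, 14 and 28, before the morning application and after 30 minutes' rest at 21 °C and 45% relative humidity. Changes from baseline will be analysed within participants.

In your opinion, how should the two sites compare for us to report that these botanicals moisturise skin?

No difference between these two sites would justify reporting that the botanicals moisturise skin. A greater rise in capacitance at the treated site would show only that the complete cream hydrates better than no treatment.

The difficulty is that the base goes on the treated site alone. An ordinary oil and water emulsion reduces water loss, and any humectant in it holds water in the stratum corneum. Twice-daily use on winter skin will probably raise Corneometer readings without either botanical, and could account for the whole effect. Measuring before the morning application reduces the influence of surface residue, but hydration from repeated use persists overnight. Randomisation, blinding and acclimatisation cannot separate ingredients that are always applied together.

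Add a third randomised site receiving the same base without the botanicals, in matching coded packaging. Ideally, replace the hemp oil with a standard emollient to keep total oil content equal. You could credit the botanical combination if its rise from baseline exceeds that of the base at a prespecified time, such as day 28, with a confidence interval for the paired difference that excludes zero.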